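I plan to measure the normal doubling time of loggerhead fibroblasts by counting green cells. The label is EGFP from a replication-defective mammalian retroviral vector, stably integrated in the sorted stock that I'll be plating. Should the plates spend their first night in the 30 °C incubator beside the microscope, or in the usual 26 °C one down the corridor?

A mammalian tool in cool-grown cells does raise a question, because borrowed enzymes can underperform away from their native temperature. Fresh retroviral infection of these fibroblasts is inefficient at 26 °C, probably for that reason, and is better done with 12–20 hours at 37 °C.

But that problem requires a delivery step still waiting to happen. Your label is already integrated. The cells copy it with their own chromosomes and express it with their own machinery, so the vector's enzymes have no work left to do. Extra warmth cannot improve delivery, and might shift the growth rate that you want to measure. Use the usual incubator and keep them at 26 °C throughout.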